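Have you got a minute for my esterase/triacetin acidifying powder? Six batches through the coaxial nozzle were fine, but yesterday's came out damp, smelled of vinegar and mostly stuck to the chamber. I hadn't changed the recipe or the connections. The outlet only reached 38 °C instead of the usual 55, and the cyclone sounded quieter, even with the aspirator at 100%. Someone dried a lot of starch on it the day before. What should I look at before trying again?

Check the outlet filter first, as it's probably clogged with starch. A quiet cyclone and a cool outlet at full aspirator both suggest low airflow. That would leave the powder damp enough for the esterase to release acetic acid from the triacetin, hence the vinegar.

Compare the pressure drop across the filter with its usual value, then wash and fully dry the bag or replace it. Look for starch in the cyclone and exhaust hose while it's apart. If those are clear, suspect a leak from reassembly, and check the chamber seal, cyclone couplings and collector gasket. If airflow is still weak, check the intake filter and the aspirator itself.

Before risking more enzyme, spray water at your normal settings for ten to fifteen minutes. You want the usual cyclone sound, a dry chamber and an outlet steady near 55 °C. If the sound returns but the outlet stays cold, check the feed rate by weight and confirm that the inlet reaches its set point. Don't compensate with more heat.

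Discard yesterday's batch, since redrying won't restore the spent triacetin, and wash its residue off the glassware. Note the clean filter's pressure reading so you can spot a blockage before future runs.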